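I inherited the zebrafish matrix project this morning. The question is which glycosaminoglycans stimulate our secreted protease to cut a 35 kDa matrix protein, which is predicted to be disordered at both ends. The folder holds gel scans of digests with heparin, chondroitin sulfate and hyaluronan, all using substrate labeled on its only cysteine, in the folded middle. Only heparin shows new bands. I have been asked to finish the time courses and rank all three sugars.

Before collecting more of these scans, I should ask what they can detect. With the dye in the middle, a molecule that loses a couple of kilodaltons from one end stays just as bright and barely moves. Cofactors can change the depth of cutting, so either apparently inactive sugar could be driving a fast, shallow trim. Heparin only tells me that I can see big changes. I have no evidence of trimming yet, but I can test for it.

First, and most important, I will relocate the dye. I will replace the internal cysteine and make two constructs, one with a cysteine at the N-terminal tip and one with it at the C-terminal tip. Each gets a single Cy5. A pilot with all three sugars will show which end comes off first, and that end carries the label for the kinetics.

Second, I need a clean view of the bottom of the lane, where the evidence would be. That means removing free dye completely, switching to Tris-Tricine gels that hold 2 kDa peptides, and stopping while the front is still there. I will scan uncropped lanes before any stain.

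Third, I will take samples at 0, 5, 15, 30, 60 and 120 minutes in one common buffer. The controls are no sugar, no protease and a catalytically dead protease, which should expose any contaminating activity.

Fourth, I will call a sugar activating whenever a product grows above those controls, even if it is just one band near the front. The parent band should dim in step with it.

Finally, I will express parent fluorescence as a fraction of time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. Initial rate, k(1 − P), sets the order. Fragment sizes and protease autocleavage get their own columns, since the most dramatic ladder need not be the fastest reaction. I will also record chain lengths and salt, because the order may change with either.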